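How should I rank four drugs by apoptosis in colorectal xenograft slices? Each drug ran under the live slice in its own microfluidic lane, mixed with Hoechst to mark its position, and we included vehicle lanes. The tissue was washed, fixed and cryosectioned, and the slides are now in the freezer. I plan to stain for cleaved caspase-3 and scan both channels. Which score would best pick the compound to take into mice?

**Best answer:** Use caspase-positive area divided by tissue area in equal-sized strips, compared with vehicle. The ranking depends on placing those strips correctly, so image the Hoechst on dry sections before adding any buffer or mountant. Even after fixation, wetting can spread it to every nucleus, and you could credit one drug with its neighbor's effect. Then stain, align the two images by tissue edges and holes, and transfer the lane centers from the dry image. The spreading is known only qualitatively, so check a spare section before and after wetting.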